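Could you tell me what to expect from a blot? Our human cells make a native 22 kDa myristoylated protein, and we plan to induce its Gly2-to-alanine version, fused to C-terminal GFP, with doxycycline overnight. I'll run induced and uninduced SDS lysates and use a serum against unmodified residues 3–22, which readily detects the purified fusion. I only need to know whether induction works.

Your lanes will hold two chemical forms of one target, and a probe that depends on a small region can see one while missing the other. A serum of this kind can be almost blind to myristoylated protein, even with Gly2 outside its immunogen, though that is known from just one example. Your native band might accordingly be faint or absent.

For that to mislead you, your answer would have to depend on the native band. You are asking only about the fusion, which lacks the glycine needed for myristoylation, is recognised by your serum, and runs well clear at about 49 kDa.

Go ahead with your usual blot. If induction works, expect a band near 49 kDa that is absent or much weaker without doxycycline.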